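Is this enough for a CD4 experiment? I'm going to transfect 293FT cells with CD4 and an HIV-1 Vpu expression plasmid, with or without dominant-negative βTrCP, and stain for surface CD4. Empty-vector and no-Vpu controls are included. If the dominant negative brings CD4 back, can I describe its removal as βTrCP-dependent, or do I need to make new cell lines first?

Yes, that is enough. The trouble with this construct comes when it fails to rescue and someone rules βTrCP out. It does miss some Vpu effects that need the ligase, and such negatives call for MLN4924 and dominant-negative Cullin1, followed by knockout and add-back if either rescues.

You would be interpreting a successful rescue of surface CD4 in 293FT cells. For that target and readout, the dominant negative agrees with knocking out both βTrCP paralogs. Use your existing cells, and report a rescue as βTrCP dependence.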